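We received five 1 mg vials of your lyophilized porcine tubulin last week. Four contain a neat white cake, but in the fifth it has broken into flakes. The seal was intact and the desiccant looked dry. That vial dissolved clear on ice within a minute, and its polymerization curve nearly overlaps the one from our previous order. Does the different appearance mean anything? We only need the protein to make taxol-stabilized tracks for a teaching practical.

No, the flakes are only cosmetic, and that vial is fine to use. Freeze-dried cakes are brittle and often break in transit. Moisture damage usually leaves a sticky or shrunken residue that dissolves poorly, whereas yours dissolved clear and polymerized normally.

Since that vial is already reconstituted, snap-freeze any fresh remainder in small aliquots and store it at −80 °C. For the practical, polymerize at 2 to 5 mg/mL in BRB80 with 1 mM GTP and 5% glycerol for 30 minutes at 37 °C, then dilute into warm buffer containing 20 µM taxol. The tracks keep for several days at room temperature. Include taxol in every wash, and remind the students to keep them off ice.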